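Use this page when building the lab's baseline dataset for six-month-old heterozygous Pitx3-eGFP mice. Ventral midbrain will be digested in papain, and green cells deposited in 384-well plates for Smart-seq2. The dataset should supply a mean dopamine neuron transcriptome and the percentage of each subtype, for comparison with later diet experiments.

GFP is the only selection marker here, and it also admits cells with little dopamine transporter (Dat). These can occupy over half the sequenced wells.

1. Type the clusters using Slc6a3, Nxph4, Gad2 and Th, because about half of sorted Dat-low cells lack dopamine markers.
2. Average only Th-expressing clusters, Dat-low ones included, so the baseline represents dopamine neurons.
3. Disregard well counts when calculating percentages, since Dat-low cells make up an estimated tenth in tissue. Selective loss of Dat-high neurons is likely but unconfirmed. Count subtypes in sections from six-month-old mice.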